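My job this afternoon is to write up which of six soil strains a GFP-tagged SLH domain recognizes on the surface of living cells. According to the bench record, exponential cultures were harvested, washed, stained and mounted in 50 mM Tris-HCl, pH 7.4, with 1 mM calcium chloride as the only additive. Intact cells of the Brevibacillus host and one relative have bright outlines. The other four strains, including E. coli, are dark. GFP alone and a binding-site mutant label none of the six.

A hurried write-up can turn real binders into negatives when the cells have been exposed to EDTA. Chelation releases lipopolysaccharide and unsettles S-layers, which can take a surface ligand away before anyone sees it. In that situation I would need untreated cells before calling any strain negative, even E. coli.

Here, though, the cells were in Tris and calcium from harvest to slide. They met no chelator, so these already are the untreated surfaces I was asked about. Adding an EDTA series would address buried sites, which are outside this question.

The ordinary reading holds. The bright host shows that the probe works, the signal outlines intact cells, and the blank tag and mutant controls tie it to the binding site.

I will report surface binding for the host and its relative, and no detectable surface binding for the other four strains under these conditions. I will give the strain names and buffer, place the phase-contrast images beside the fluorescence images, and send the report today.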